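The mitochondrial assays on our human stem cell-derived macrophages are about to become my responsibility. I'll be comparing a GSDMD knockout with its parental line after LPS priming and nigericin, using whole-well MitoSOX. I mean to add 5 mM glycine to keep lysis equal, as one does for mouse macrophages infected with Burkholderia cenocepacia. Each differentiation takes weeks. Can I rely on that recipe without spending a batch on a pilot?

No, I can't. The recipe works in mouse bone marrow-derived macrophages with that infection, but it is not established for human cells or nigericin, and I'm changing both. Ignoring lysis won't do either, since equal fluorescence from unequally ruptured cultures wouldn't show that GSDMD is irrelevant. What I most need to learn is whether glycine evens out lysis in my cells.

1. I'll plate both lines, prime them, and assign wells to nigericin or vehicle, each with or without glycine. Spare wells will provide fully lysed references.
2. I'll start 5 mM glycine an hour before nigericin and maintain it for the whole experiment.
3. At my intended endpoint, I'll assay the medium for lactate dehydrogenase (LDH). The percentage released is 100 × (sample − vehicle)/(fully lysed − vehicle).
4. I'll incubate the cells with 2 µM MitoSOX in imaging solution for 30 minutes at 37°C in 5% CO₂, wash them with PBS, and measure at 510/580 nm in imaging solution. Then I'll count the cells left in each condition.
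5. I'll scale fluorescence to the controls given neither nigericin nor glycine, and compare groups by two-way ANOVA with Holm's adjustment.

The outcome will set the main design. Should lysis be negligible, I won't need glycine. Should glycine match both LDH and counts between the lines while leaving vehicle fluorescence alone, I'll use it and present results with and without it. A remaining LDH gap would send me first to a shorter exposure or a lower nigericin dose. A remaining gap in counts, or a change in vehicle fluorescence, would call for confirmation by per-cell imaging.

If there really are too few cells for this check, I'll still read MitoSOX in both media and report both. For now, I'll reserve one plate from the next differentiation for the pilot.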